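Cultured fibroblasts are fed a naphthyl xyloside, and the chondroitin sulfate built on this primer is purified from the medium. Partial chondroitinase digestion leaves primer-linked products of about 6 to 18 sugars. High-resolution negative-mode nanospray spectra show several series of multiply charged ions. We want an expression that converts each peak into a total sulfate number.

Negative mode is a handicap when an attached peptide needs sequencing, and gentle positive mode then serves for both identity and count. These chains sit on a known primer, so the negative spectra are appropriate.

An ion of charge z has lost z protons, giving M = z × (m/z + 1.00728). Its mass is the sum of the naphthol, the hexasaccharide residue, k extra disaccharides and s sulfates. Therefore, after subtracting adducts and any phosphate,

s = (M − 144.0575 − 993.2809 − 379.1115k)/79.9568.

Choose the k that gives a nonnegative integer s within mass tolerance.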